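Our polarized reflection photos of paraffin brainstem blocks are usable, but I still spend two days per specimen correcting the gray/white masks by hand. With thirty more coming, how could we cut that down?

I'd train a classifier on the masks you've already corrected. With several finished specimens, nnU-Net is a good choice, and could plausibly reduce the work to a few hours of review each.

- Even out the illumination, align the frames and normalize brightness against the surrounding wax, since lighting drift causes many threshold errors.
- Train on gray, white and background labels, starting with a 2D model and 100 to 200 frames covering all levels and specimens. Include some with knife marks.
- Hold out a whole specimen for testing, because neighboring frames are too similar to be a fair check. Judge it by correction time and volume error.
- Correct the first few new specimens and retrain before running the rest.

If you have only one finished specimen or no GPU, try ilastik, which learns from brush strokes using texture as well as brightness. You can also save time immediately by correcting every fifth to tenth frame and using Fill between slices in 3D Slicer, with closer spacing around small nuclei and decussations.

If your light sits exactly at the mirror angle, surface glare may be hiding gray/white contrast. On a spare block, leave the camera and polarizer fixed and move the light a few degrees off, stopping before buried tissue shows through. The gain varies and gray and white can swap brightness, so if you adopt it, recheck thresholds and train on frames taken with the new lighting.

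Before cutting the thirty, lock the exposure, light position and polarizer angle, and change blades as soon as streaks worsen. If most of your time goes on the reticular formation, give it its own mixed label, since gray and white really do intermingle there and no method will find a clean border.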